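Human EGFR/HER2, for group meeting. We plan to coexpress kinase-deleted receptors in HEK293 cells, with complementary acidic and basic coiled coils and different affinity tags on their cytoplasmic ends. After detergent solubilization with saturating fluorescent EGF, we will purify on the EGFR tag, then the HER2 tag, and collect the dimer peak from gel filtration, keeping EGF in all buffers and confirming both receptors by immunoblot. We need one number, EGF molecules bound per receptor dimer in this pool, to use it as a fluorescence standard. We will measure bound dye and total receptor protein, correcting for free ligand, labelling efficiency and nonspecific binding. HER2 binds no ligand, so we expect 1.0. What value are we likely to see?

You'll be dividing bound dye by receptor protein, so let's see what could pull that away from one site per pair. EGFR homodimers carry two EGFs, and with ligand present EGFR much prefers itself to HER2. Would you know if they ended up in your pool? They would run with the heterodimer on gel filtration, and a mixture would still show both receptors on the blot. Their EGF is specifically bound, so none of your corrections would subtract it. You are relying on the HER2 column without testing its result.

You'd reasonably expect that column to clear them, and no argument from the protocol would tell you otherwise. It is only by experiment that such tethered, doubly purified material has been found to retain a lot of homodimer, possibly around half the dimers. That figure rests on little evidence, and the route by which they get through hasn't been established.

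Saturating EGF should keep the sites filled, so each homodimer adds one ligand beyond your expectation. If half the dimers carry one and half carry two, you get 1.5. I'd expect something in that region, clearly above one and short of two.

Quantify each receptor in the final pool against calibrated standards, since three EGFR chains per HER2 would point to an even mixture. Then use the EGF value you measure for that batch as your calibration.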